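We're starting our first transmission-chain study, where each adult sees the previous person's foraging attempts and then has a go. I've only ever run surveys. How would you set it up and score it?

I'd start with 20 chains of four people per condition, refining that number by simulation after piloting three chains. Use a computer task with about 20 patches and eight picks, keeping rewards fixed within each chain but different between chains.

The first person searches unaided, and each successor sees only their predecessor's picks and outcomes. Assign people randomly, pay a small performance bonus, and replace dropouts from the last completed link. Include solo players who get four attempts, to compare transmission with practice.

Score points as a proportion of the maximum possible, plus how often people repeat rewarded and unrewarded picks. If the predecessor's picks disappear before choosing, a few people may copy them all, failures included, so count exact copies separately before attributing errors to forgetting. Test for improvement across generations using a mixed model with chain as a random effect, since chain members aren't independent. Run chains in parallel so that no-shows don't stall everything.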